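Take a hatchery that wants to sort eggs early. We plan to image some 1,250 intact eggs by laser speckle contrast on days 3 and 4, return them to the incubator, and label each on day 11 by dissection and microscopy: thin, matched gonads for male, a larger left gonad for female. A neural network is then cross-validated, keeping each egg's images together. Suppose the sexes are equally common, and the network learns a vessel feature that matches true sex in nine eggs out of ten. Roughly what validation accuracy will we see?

Let's start with what the network is scored against. Our feature matches true sex 90% of the time, but validation compares it with a dissector's reading a week later. If a fraction e of those labels is wrong, independently of the feature, we get agreement when both are right or both are wrong. That is 0.9(1 − e) + 0.1e, or 0.9 − 0.8e. Label errors therefore don't cancel, even if they run equally in both directions. They pull us toward 50%.

So how big is e? To drag us down to 80%, we would have to mislabel one egg in eight. By day 11, chicken gonads are well differentiated: the left ovary is clearly enlarged and the right is lagging or regressing, while the testes are roughly matched. Slight male asymmetry or a damaged specimen could cause an occasional mistake, but a rough allowance of 1 to 3% for a competent dissector costs us only about one or two points.

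Next, we ask whether the eggs we score differ from those we imaged. Embryos that die before day 11 get no gonad label, so we validate on survivors. Suppose we lose a tenth, and the feature is no better than a coin toss in those. Accuracy among survivors would then be about 94%. That takes a fairly extreme assumption, though, and modest losses unrelated to the feature would just shrink our sample. Keeping each egg's images together also stops the network from earning credit by recognising an egg it has already seen.

We should therefore see validation accuracy close to 90%, probably 88 to 90% after a few labelling slips. With about 1,250 eggs, sampling adds roughly two points either way at 95% confidence. Day 11 dissection is a good enough reference to reveal a feature that strong.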